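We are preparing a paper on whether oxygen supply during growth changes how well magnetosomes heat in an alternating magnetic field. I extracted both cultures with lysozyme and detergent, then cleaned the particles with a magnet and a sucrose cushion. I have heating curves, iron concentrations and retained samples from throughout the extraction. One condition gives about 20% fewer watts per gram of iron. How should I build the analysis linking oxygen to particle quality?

Your iron values come from dissolving everything that followed the magnet and crossed the sucrose. That can include unopened bacteria, even with a 60% cushion. Roughly 25–45% of their iron is magnetite, and the rest enlarges your denominator while contributing little heat. A poorly lysed culture can thus seem to yield more particles of lower quality.

Begin by establishing u, the proportion left unopened, for each culture. Use a permeant DNA stain to count the retained starting suspensions and lysates.

Then evaluate total iron / free magnetosome iron = 1 + k × u / [f × (1 − u)]. Vary k, the recovery of bacteria relative to free particles, from 0 to 1. Vary f, the magnetite fraction, from 0.25 to 0.45 independently for each culture, because growth conditions affect it. Ten percent unopened cells can inflate the apparent particle mass by 25–45%.

Do not rescale your heating results with this factor, since it is unvalidated and trapped crystals can also heat. Disrupt both preparations identically by homogenization, repurify alongside wash-only controls, and confirm across many electron microscopy fields that the bacteria are gone. Repeat the iron and heating measurements before attributing anything to oxygen.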